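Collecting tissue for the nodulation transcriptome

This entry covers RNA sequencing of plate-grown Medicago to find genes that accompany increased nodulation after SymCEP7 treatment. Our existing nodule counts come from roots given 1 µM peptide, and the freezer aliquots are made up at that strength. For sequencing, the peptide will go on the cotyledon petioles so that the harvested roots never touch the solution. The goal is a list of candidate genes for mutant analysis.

1. Dilute the aliquots a hundredfold, to 10 nM. On petioles, 1 µM gives fewer, later nodules, so your gene list would describe inhibited plants. Promotion spans 10 pM to 10 nM and is undetectable at 100 nM, probably because shoot delivery bypasses the root endodermis.

2. Pilot tenfold dilutions from 1 pM to 1 µM on about 24 plants each, because growth conditions may shift the window. Compare each with water separately, using two-sided tests.

3. Give four-day-old seedlings 10 µl, starting no later than inoculation, and top up daily for five days. Roots remain susceptible only briefly, so starting a day late may forfeit the boost. Any root-treated reference needs 48 hours of pretreatment.

4. Check shoot miR2111 precursors after 48 hours. A rise in wild type but not in cra2 shows that the expected receptor pathway is responding.

5. Freeze the sequencing samples, then count nodules on sibling plants early and at 14 days. Submit libraries only when those siblings outperform water controls, since expression data alone cannot establish that nodulation increased.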